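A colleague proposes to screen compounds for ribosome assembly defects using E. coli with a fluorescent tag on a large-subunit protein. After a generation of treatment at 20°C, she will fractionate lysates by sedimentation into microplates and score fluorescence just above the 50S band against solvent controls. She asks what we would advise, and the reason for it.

Add a cell-wall antibiotic control, sampled early and at one untreated doubling beside solvent, a translation inhibitor and the compounds. Match multiples of the minimum inhibitory concentration, measured at 20°C.

The reason is that a drug needn't target ribosomes to add a peak. Vancomycin gives E. coli a particle near 40S, where 50S precursors also sediment. This is established only for one condition, in LB at 15°C. Lysis and indirect precursor buildup under envelope stress are possible explanations, but neither has been shown. Her control will reveal whether anything similar appears at 20°C and carries her tag. If it overlaps a hit, earlier samples are worth trying.

For each hit, she should measure unprocessed 23S rRNA against matching solvent fractions, quantify proteins, and follow labeled particles into 50S and 70S after washout. Persistence is inconclusive, and these tests aren't known to exclude the vancomycin particle.

She should list hits as candidates until those results agree with the controls, and bulk translation, cell-free translation and ribosomal protein synthesis prove intact.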